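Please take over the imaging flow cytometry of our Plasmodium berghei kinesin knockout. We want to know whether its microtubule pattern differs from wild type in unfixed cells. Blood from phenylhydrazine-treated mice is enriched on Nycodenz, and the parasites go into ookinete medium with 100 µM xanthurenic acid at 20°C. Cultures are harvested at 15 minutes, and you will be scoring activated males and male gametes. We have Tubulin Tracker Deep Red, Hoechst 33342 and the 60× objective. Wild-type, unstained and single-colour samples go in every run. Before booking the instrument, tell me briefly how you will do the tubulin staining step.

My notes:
The convenient approach would be to load the probe before activation, or put it in the ookinete medium so that staining finishes by harvest. But Tubulin Tracker Deep Red is built on a taxane, so it stabilizes the microtubules it labels. Males assemble their spindles and eight axonemes within these fifteen minutes, and a kinesin may well regulate that assembly. Having the probe present could either create a defect or mask one. Stained wild type would not settle this, since the two genotypes might respond differently to the drug.

The usual half hour at 37°C is no good afterwards either, because it would warm cells activated at 20°C and carry them far beyond the intended stage. By fifteen minutes, though, axonemes should be largely built, and they are already stable structures. A short exposure then has much less opportunity to change their arrangement, at the cost of a dimmer signal.

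Hoechst can interfere with DNA replication, which males are racing through, but adding it at harvest avoids that too. Phenylhydrazine brings reticulocytes and autofluorescent damaged red cells, although enrichment, far-red detection and the existing unstained controls should handle those. Xanthurenic acid is the same for both lines and should contribute nothing in the tubulin channel. At 60× I can expect to distinguish coiled bundles from projecting flagella, which is adequate for comparing overall patterns.

I will activate without either dye, then add Tubulin Tracker and Hoechst at the fifteen-minute harvest, stain for about ten minutes at 20°C and acquire straight away, without a spin that could lose free gametes. Activations will be staggered so that every sample has the same interval to imaging, recorded as roughly twenty-five minutes after activation. Beforehand, one wild-type titration will establish the lowest probe concentration giving readable flagella in that time. Late staining could still affect a mutant that assembles slowly, but I am reasonably confident it is the least disruptive way to compare these cells unfixed.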